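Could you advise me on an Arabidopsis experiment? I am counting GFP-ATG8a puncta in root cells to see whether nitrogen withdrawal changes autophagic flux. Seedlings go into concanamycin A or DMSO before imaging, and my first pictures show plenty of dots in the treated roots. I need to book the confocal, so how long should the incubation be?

Most people incubate until healthy-looking wild-type roots are full of dots, but that cannot show whether autophagy produced them. Put an atg5 null line expressing the same reporter through a pilot time course beside wild type, with drug and DMSO, in both media. Wait at least until vacuolar acidification is impaired and wild type consistently gains puncta over DMSO. Stop before the mutant's count shifts from its own DMSO control, even if vacuoles are only partly inhibited. Existing mutant aggregates do not count as a response. Book one time meeting both requirements in both media.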